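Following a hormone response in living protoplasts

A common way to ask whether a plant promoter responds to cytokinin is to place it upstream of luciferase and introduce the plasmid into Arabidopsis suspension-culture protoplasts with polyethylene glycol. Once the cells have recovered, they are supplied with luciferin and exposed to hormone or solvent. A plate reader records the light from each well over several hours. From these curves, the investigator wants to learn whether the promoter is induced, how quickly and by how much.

The length of the recovery largely decides what can be seen. Transfect in the morning and measure on the same day.

Leaving the cells until the next morning gives more light, but can conceal most of the response. The plasmid is active without hormone, so luciferase accumulates throughout the wait. With background B and hormone-dependent signal S, fold induction is 1 + S/B, which sinks toward one as B grows. Dividing a trace by its baseline rescales both terms and restores nothing. The cells' own target genes remain inducible, so a schedule that works for qPCR can still fail here.

1. Count time from the last wash, and hold the cells at about 25°C.
2. Six hours later, divide each transfection into at least four mock and four treatment wells, and add D-luciferin to 200 µM.
3. Read every 5 minutes for an hour, checking that paired wells agree.
4. At seven hours, add trans-zeatin to 1 µM, or solvent, and restart the reader immediately.
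5. Record for up to 10 hours. Fast promoters peak around 1 to 2 hours after treatment.
6. Find the area under each curve (AUC) after treatment. Report both AUC(treated)/AUC(mock) and AUC(treated) − AUC(mock).

When wells are bright but scarcely inducible, shorten the recovery before changing anything else. Measuring an endogenous target by qPCR will show whether the cells responded. A co-expressed type-B response regulator serves as a positive control, although it may raise background too. Equalize total DNA with empty vector, since extra plasmid lowers reporter output.

This schedule derives from a single culture, and masking by stored enzyme is an inferred explanation. With a new promoter, cell source, stimulus or destabilized reporter, try rests of 4, 6 and 8 hours alongside overnight. Choose the clearest separation from mock relative to replicate noise. The schedule does not apply to stable transgenic lines.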